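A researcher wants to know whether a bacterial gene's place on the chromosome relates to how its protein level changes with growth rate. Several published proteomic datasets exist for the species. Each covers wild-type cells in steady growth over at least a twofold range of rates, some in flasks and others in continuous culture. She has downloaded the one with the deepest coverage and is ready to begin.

**1. Why is her chosen dataset insufficient?**

Deep coverage does not remove a study's particular errors or its choice of media. Genes often rise with growth in one study and fall in another, so a weak positional trend can vanish or point backward. She should use all the suitable datasets.

**2. How should she obtain one value per gene?**

She converts abundances to copy fractions and regresses their natural logarithms on growth rate, one dataset at a time, with at least three conditions per fit. A single pooled line would confuse laboratory differences with growth responses. For genes present in most datasets, she combines slopes k with standard errors SE as Σ(k/SE²)/Σ(1/SE²), watching for small studies that earn huge weights by luck.

**3. How can she tell whether she has enough conditions?**

She draws roughly 100 random sets of conditions at several sizes, recalculates the combined slopes, and plots their correlation with position against set size. A plateau suggests that more of the same data would change little. Continued strengthening suggests that noise still hides part of the association.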